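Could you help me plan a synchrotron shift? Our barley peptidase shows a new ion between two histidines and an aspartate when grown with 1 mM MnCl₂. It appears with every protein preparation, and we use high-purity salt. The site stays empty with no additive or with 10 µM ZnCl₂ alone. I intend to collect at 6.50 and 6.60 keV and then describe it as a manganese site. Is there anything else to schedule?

Schedule the zinc edge too. Stray zinc can dominate a site that requires MnCl₂, and neither purity, repetition nor your empty zinc control excludes it. Even a half-zinc site would jump about threefold between your two energies.

Start with 12 keV emission spectra of crystals grown with and without MnCl₂, and scan the candidate edges. On one crystal, collect low-dose data at 6.50, 6.60, 9.60 and 9.70 keV. Bracket any other detected metal's edge as well, using 7.07 and 7.17 keV for iron.

Make anomalous maps with the same phases and resolution. Calculate A = f″(S) × site peak / mean sulfur peak, taking f″(S) as 0.8 for the manganese pair and 0.4 for the zinc pair. The rise in A across each of these edges, divided by 3.4, gives that metal's rough occupancy.

If both rise, report a mixture. Claim manganese alone only if good data show no competing jump. How often zinc intrudes is not established, so also grow crystals with 10 µM ZnCl₂ plus your MnCl₂ and see whether zinc's share increases.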